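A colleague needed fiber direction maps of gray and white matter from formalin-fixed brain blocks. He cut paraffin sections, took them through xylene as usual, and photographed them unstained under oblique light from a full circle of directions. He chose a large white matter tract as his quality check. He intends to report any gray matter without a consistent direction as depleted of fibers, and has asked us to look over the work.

These images arise because refractive index differences around fibers scatter light, producing two opposite brightness peaks as the lamp circles. Paraffin probably strengthens those differences. Once xylene removes it, white matter still gives usable peaks, while gray matter orientations disappear into noise. His quality check could therefore pass with no gray matter sensitivity at all, and an empty map would not establish fiber loss.

He should cut new 5 µm sections, dry them without melting the wax, and scan them before they touch any solvent. Staining the existing slides would recover only part of the signal, whichever stain he chose.

Exposure needs resetting on the waxed tissue, where it may be a tenth as long or less, and must stay constant across angles. After dividing each frame by its blurred, normalized diffuser image, he can average the angles of each opposing peak pair, modulo 180°.

The quality check belongs in gray matter, where coherent directions should recur in neighboring sections. Support for the wax advantage is sparse and mostly qualitative, so rescanning one section after dewaxing would be worthwhile.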